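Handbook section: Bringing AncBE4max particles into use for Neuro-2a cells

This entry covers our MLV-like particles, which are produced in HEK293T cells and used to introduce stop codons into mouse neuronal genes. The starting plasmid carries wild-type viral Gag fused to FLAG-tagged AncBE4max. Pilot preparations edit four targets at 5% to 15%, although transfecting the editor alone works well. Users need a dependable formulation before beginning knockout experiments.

1. Replace the fusion's Gag segment with a synonymous, human-codon-optimized version. This matters most, because native Gag codons can limit the entire fusion even when the free editor expresses well. Choose human codons because translation happens in the producers.
2. Preserve the editor, tag, cleavage site, export and localization signals, and helper, so that only one variable changes.
3. Prepare both versions on the same day to limit batch effects. Each 75 cm² flask receives 400 ng envelope, 3,375 ng helper, 1,125 ng fusion and 4,400 ng guide plasmid.
4. Determine FLAG-to-p30 ratios by ELISA, since capsid alone also counts empty particles. Editor content may roughly double, but supporting evidence is narrow.
5. Titrate both preparations, then compare each target at one shared dose, because gains vary by site.
6. Adopt the recoded version if cargo and editing improve. If cargo is unchanged, check fusion expression and vary the fusion-to-helper ratio. If cargo alone improves, look downstream at guide loading, release, uracil repair and deamination.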